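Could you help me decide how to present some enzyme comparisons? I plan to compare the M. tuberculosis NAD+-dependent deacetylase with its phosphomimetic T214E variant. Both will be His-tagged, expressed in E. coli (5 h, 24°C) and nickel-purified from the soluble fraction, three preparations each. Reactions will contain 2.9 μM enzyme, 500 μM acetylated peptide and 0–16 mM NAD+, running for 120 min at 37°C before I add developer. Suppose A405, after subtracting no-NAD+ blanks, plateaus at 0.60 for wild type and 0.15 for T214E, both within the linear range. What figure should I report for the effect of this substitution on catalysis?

Let's follow a T214E molecule. It folds at 24°C, stays soluble through lysis, binds nickel and then spends two hours at 37°C meeting peptide and NAD+. Is it still a working enzyme by the end? The glutamate might wreck the fold, and structural damage alone would explain our result if about three quarters of the molecules were dead relative to wild type. But badly misfolded proteins tend to aggregate or be degraded, whereas ours is recovered soluble and shows saturable, NAD+-dependent activity. Assuming similar yield and purity, gross misfolding is the less likely explanation. A local distortion remains possible, but that would be a real effect of the substitution. A melting curve would tell us whether either protein struggles at 37°C.

Next, we watch its supplies. Each molecule has about 170 peptides available, and every turnover releases inhibitory nicotinamide. If wild type ran short of peptide or slowed itself down, the endpoint would understate the gap. That would require appreciably curved progress, and we have both readings in the linear range. Provided that means linear with reaction time as well as product concentration, the absorbance ratio is a rate ratio. If only the detector's range has been checked, readings at 30 and 60 minutes will settle it.

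Both proteins have also reached their NAD+ plateaus, so weaker cofactor binding alone cannot explain the gap. With equal enzyme and blanks subtracted, we can divide 0.15 by 0.60 to get 0.25.

We should report that T214E retains about 25% of wild-type activity, a fourfold or 75% reduction in apparent Vmax at saturating NAD+ and 500 μM peptide, with the spread across the three preparations. We say "apparent" because peptide saturation has not been established, and we attribute the effect to the substitution, since glutamate only approximates phosphothreonine.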